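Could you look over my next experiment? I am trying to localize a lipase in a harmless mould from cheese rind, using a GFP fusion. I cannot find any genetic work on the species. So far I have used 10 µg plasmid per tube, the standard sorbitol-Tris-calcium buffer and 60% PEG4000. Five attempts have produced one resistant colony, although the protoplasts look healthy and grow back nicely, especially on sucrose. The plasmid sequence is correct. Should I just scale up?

Before scaling up, find out whether your buffer sugar is holding you back. It can determine whether a fungus transforms at all, and healthy growth on sucrose does not tell you which one to use.

Make separate buffers with mannitol, sorbitol and sucrose, each at 200 g/L in 50 mM CaCl₂ and 50 mM Tris-HCl, pH 8.0. Include 1.10 M sucrose too, so that you have a molarity match. The mannitol will barely dissolve, but please keep it in. Warm it and check for crystals before use.

Prepare 20%, 40% and 60% PEG in every buffer, because your present concentration could mask the right sugar. Run three tubes per combination from one protoplast pool, with equal DNA and identical plates, and keep whichever gives the most transformants. After six transfers, compare them with the parent by PCR and fluorescence.

Mannitol with 40% PEG can outperform the alternatives by well over tenfold in Ilyonectria. Support for that is limited, and plenty of moulds do well in other sugars, so let your counts settle it.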